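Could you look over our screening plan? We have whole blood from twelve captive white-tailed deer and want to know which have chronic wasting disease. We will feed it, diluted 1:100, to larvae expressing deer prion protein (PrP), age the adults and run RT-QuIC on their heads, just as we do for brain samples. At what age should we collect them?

Keep them alive and measure climbing and survival. Unlike brain, infected blood can impair these flies without yielding detectable seeding, so your plan would miss infected deer.

Feed each sample, buffer, and matched known infected and uninfected blood to PrP flies and driver-matched non-PrP flies. Test climbing repeatedly and fit one slope per vial. Call a presumptive positive when decline is significantly faster than with uninfected blood in PrP flies only. Earlier death supports that call, and negative fly RT-QuIC never cancels it. No cutoff is validated, so confirm positives independently in the deer.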